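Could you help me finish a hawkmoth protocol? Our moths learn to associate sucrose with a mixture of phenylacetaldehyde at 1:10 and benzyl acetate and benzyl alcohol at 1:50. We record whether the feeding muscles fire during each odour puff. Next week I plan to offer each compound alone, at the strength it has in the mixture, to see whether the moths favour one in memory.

Add a test of every compound at 1:500, ten times more dilute than your weakest ingredients, and run it first. A strong puff can set off feeding activity from even a faint memory, so your present plan could make all three look equally learnt. Weak puffs let differences show: look for the compound whose response rate stays near the mixture's.

Confirm that other moths can learn and distinguish each compound at 1:500. This level is extrapolated from sparse honeybee evidence, so pilot it, going lower if everything still matches the mixture.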